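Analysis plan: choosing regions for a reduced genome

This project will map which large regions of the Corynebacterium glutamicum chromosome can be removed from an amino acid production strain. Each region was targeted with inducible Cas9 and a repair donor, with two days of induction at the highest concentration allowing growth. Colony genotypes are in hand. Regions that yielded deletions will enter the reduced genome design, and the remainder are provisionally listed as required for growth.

Retest every undeleted region with a short, high dose of inducer before listing it as required. Growth arrest under constant Cas9 expression does not set the editing limit, and a weak guide under mild induction can mimic an indispensable region.

Expose washed, previously uninduced cells for one generation to about fivefold the arresting concentration, within the Cas9-free parent's tolerance, then let them recover on plates without inducer. Because this treatment is not well validated, repeat the original induction in parallel. Add newly confirmed deletions to the design and classify the remaining regions as unresolved.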